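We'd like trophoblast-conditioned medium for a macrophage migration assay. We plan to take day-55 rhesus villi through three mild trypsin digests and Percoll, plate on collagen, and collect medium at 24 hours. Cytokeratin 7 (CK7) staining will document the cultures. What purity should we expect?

Your harvest includes only what separates readily from the tissue, and populations that stay attached get underrepresented that way. Skin a deer, and one parasitic worm's nodules follow the hide while another's mostly remain on the carcass, so hides give a distorted census.

Your early digests are the hide. They may look about 95% pure by CK7, but expect only around 40% once cells also bearing vimentin are excluded. You could attribute those unidentified cells' secretions to trophoblasts.

In this tissue, on limited evidence, rounds 4–8 supply far more cells, exceeding 90% purity after Percoll and plating. Use those instead: continue with five agitated 30-minute digests in 0.2% trypsin at 37 °C, quench each with 10% serum, and pool them for the gradient. Use medium only from preparations that are at least 90% CK7-positive and vimentin-negative.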